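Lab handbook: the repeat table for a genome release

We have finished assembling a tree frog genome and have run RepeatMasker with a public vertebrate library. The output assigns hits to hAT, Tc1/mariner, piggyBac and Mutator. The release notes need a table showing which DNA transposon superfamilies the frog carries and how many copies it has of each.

1. Retrieve each contributing family's consensus. Hits inherit its label, so one misclassified entry can supply thousands of false copies. Vertebrate Mutator labels are especially doubtful.
2. Translate it in six frames and align it with trusted transposases, excluding the entry itself. Require the superfamily's catalytic DDE residues and surrounding blocks, because hit scores cannot establish membership.
3. Count families that pass, or that share termini and target site duplications with one that does.
4. List the rest separately. If nothing passes, write "none confirmed", since decayed elements may have lost the domain.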